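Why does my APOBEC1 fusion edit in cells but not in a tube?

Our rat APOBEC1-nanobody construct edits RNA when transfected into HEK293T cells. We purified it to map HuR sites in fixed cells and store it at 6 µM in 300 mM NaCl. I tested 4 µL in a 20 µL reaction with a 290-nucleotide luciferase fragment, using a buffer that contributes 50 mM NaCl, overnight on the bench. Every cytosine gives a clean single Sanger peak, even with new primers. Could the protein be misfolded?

Best answer: A blank trace from purified rat APOBEC1 often reflects salt or temperature, since either can push its modest activity below Sanger's noise floor of roughly 5–10%. Expect about 25% editing overnight in low salt at 37 °C, and no visible editing at 75 mM NaCl or 25 °C. Activity in cells does not show that the purified protein tolerates salt, and your reaction was both salty and cool.

First, total the NaCl, using stock concentration × added volume / reaction volume for each ingredient. Your enzyme brings 300 × 4/20 = 60 mM, so you were at 110 mM. Adding more enzyme would raise that further.

Second, concentrate the stock to 18 µM and use 2 µL per 30 µL. That supplies 1.2 µM enzyme and all of the 20 mM NaCl you want. Add 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and 0.1 µM RNA, and incubate for 16 hours at 37 °C.

Third, run parallel tubes at 50, 75 and 150 mM NaCl, plus one without enzyme. Do not skip these, because the cutoff is poorly defined and other groups have had mixed results.

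Fourth, reverse transcribe, amplify and sequence. On the sense strand, divide T height by the sum of C and T heights, looking first at unpaired cytosines after A or U.

For HuR mapping, hold the enzyme off while it finds the primary antibody by binding and washing on ice in phosphate-buffered saline. Switch it back on with two cold low-salt rinses and an overnight incubation in that buffer at 37 °C. Try several fusion concentrations around 1 µg/mL, since specificity suffers on either side of the optimum. Retain clusters present in three replicates, remove those seen with buffer alone, and check for enrichment of known HuR sites over a no-primary-antibody control.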